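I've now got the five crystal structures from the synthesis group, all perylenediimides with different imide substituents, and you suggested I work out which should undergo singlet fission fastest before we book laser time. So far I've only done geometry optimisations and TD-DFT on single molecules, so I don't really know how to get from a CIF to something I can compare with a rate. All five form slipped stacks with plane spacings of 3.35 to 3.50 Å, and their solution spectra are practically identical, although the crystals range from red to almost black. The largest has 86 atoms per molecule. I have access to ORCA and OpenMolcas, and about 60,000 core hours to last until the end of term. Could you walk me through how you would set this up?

I would build a small dimer model for each crystal and aim for a ranking, since absolute rates are unreliable. Matching solution spectra and different crystal colours point to packing as the main variable.

1. Expand each CIF in Mercury and extract every distinct π-stacked pair. Replace substituents with methyl groups only where they stay clear of the neighbour's π core. Where they lie over it, typically at long-axis slips near 3 Å with little sideways offset, keep the contacting atoms (at least an ethyl) in their crystal orientation. These contacts can change the coupling up to about twofold without shifting excitation energies, so check those couplings against the full substituent. Optimise only the hydrogens, since relaxing the dimer destroys the packing.
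2. Use ORCA with ωB97X-D3/def2-SVP to obtain monomer orbitals and the dimer Fock matrix. Extract the four intermolecular HOMO and LUMO transfer integrals after Löwdin orthogonalisation, keeping orbital phases consistent.
3. Build a Hamiltonian containing two local singlets, two charge-transfer states and the triplet pair. Start with the singlet near 2.3 eV and each triplet near 1.15 eV, and include crystal polarisation in the charge-transfer energies.
4. Diagonalise the singlet and charge-transfer block, then put the resulting triplet-pair couplings and gaps into a Marcus-Levich-Jortner expression.
5. Shift the charge-transfer energies by 0.2 eV and slips by 0.1 Å to see whether the ranking survives.

This should take at most a few thousand core hours, but time one dimer first. Ordinary TD-DFT misses the triplet pair, so check close contenders with state-averaged CASSCF(4,4)/CASPT2 in OpenMolcas.

Measure the predicted fastest and slowest first, using powder diffraction to confirm that the samples match the CIFs.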